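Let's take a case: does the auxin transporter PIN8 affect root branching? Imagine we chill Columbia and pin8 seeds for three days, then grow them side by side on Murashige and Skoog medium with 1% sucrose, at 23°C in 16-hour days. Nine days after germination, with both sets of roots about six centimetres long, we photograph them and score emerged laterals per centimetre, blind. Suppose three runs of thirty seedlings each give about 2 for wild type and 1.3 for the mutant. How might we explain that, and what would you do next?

On six-centimetre roots, I make that about twelve laterals against eight, a reduction of 35%. With equal root lengths, shared conditions and age counted from germination, general poor growth is an unlikely explanation. If my interpretation later proved wrong, what would these checks have missed?

One possibility is that I had read fewer emerged laterals as fewer initiated ones. Photographs miss primordia inside the root, and just four extra delayed primordia per seedling would account for the whole gap. That is quite plausible, but it changes which developmental step is affected while leaving the branching difference real.

The other is a second mutation in the pin8 stock, which would repeat faithfully in every run. It would have to cut branching by a third while sparing primary root growth. I can't exclude that, but losing an auxin transporter is the simpler explanation for such an auxin-dependent trait. PIN8's prominence in pollen doesn't rule this out, since modest expression in a few vascular cells could affect the neighbouring pericycle.

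My reading is that PIN8 probably promotes lateral root development, by influencing the auxin available to founder cells or young primordia, through either transport between cells or partitioning within them. Next I'd clear the roots and count primordia by stage. Fewer total branching sites would indicate reduced initiation, while a normal total with more early stages would indicate delayed development or emergence. Alongside that, I'd test rescue with PIN8 under its own promoter, or a second allele, then use a DR5 reporter to examine the auxin response at the affected stage.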